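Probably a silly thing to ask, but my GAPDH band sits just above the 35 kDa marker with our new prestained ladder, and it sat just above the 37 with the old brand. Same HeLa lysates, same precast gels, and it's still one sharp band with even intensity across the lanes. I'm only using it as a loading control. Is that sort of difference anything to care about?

No, that's nothing to worry about. GAPDH is about 36 kDa, and both positions are normal for it. A single sharp, even band from the same lysates on the same gels is just what you want from a loading control.

Prestained markers give only approximate sizes. The attached dye changes how each protein migrates, and manufacturers use different proteins, dyes and calibration conditions, so brands commonly disagree by a few kDa. Your GAPDH is running where it always did, next to a marker with a slightly different label.

Carry on as you are, note the ladder change in your records, and label figures with the marker you actually ran. If you cut membranes before probing, check the new ladder's chart for your gel and running buffer first, since your other targets may also sit a little differently relative to the markers.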